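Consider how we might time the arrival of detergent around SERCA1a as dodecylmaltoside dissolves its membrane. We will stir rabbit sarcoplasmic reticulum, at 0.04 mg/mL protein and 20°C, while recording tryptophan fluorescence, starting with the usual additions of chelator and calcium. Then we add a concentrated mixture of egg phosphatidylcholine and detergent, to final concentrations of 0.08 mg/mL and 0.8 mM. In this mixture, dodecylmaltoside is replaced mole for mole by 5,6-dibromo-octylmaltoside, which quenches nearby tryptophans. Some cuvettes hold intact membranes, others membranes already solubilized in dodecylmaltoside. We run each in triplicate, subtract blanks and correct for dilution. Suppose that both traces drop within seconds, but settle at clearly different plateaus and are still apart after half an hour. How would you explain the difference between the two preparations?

We would most likely be looking at two different physical states: the intact membranes have never dissolved, while the presolubilized protein remains in micelles. Our brominated detergent has an eight-carbon chain, so it cannot replace dodecylmaltoside mole for mole. Dodecylmaltoside has a critical micelle concentration of about 0.17 mM, whereas that of octylmaltoside is roughly 20 mM. Even if the bromines lower this severalfold, 0.8 mM falls well short of what we need for solubilization. Any mixed micelles in our concentrated stock will lose detergent on dilution, leaving the egg lipid as vesicles unless dodecylmaltoside is there to take it up.

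With intact membranes, we see a fast drop because some monomers partition into the bilayer and quench nearby tryptophans. With solubilized membranes, they enter the existing dodecylmaltoside belts around SERCA1a just as quickly. The local quencher concentration and its access to tryptophans differ between bilayer and micelle, so the plateaus differ, and waiting will not bring them together. We therefore cannot read the gap as slow exchange or as tightly bound lipid resisting displacement during solubilization.

We can confirm this by light scattering, which should stay high in the cuvettes that began with intact membranes. To time detergent arrival during solubilization, we should use a dibrominated dodecylmaltoside, check that scattering collapses, and match the final detergent and lipid composition in both preparations.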